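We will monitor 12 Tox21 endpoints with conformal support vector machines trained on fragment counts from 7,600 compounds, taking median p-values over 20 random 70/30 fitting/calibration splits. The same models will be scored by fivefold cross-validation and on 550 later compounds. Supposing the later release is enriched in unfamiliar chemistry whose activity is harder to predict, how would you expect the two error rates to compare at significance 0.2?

The later compounds should have the higher error rate. Cross-validation should give about 0.2, perhaps slightly less, while the later release will probably exceed 0.2, by an amount that varies among endpoints.

Conformal calibration relies on test and calibration compounds being exchangeable. Random folds satisfy that condition, whereas a release enriched in harder, unfamiliar chemistry does not. Its true labels will more often receive low p-values and be excluded from the prediction sets.

Taking the median over 20 splits can make p-values non-uniform, but this is unlikely to explain the gap. It tends to draw them towards the middle, making predictions mildly conservative at 0.2. The same aggregation is also used in both evaluations, so cross-validation already shows its baseline effect.

The comparison is therefore a sound way to monitor drift. With 550 labelled compounds, the standard error is roughly 0.017 per endpoint, so rates above about 0.24 would be convincing, while smaller excesses should be judged by their consistency across endpoints.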